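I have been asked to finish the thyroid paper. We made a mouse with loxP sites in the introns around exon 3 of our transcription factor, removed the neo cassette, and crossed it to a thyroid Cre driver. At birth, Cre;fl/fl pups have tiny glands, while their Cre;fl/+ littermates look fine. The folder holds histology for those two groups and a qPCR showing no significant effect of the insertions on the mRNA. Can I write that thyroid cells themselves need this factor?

I can't yet, because my groups differ in two ways. The affected pups lose both copies in the thyroid, but they also carry two engineered copies everywhere else. Intronic insertions can leave a gene almost null even with neo gone, and a short qPCR product tells me nothing about protein. These glands might be just as small without Cre.

What I most need is newborn Cre-negative fl/fl pups, scored beside wild types and both existing groups. I'll also stain adjacent embryonic sections for transcript and protein before the gland shrinks, using an antibody that ignores paralogs. Transcript without protein would implicate the allele itself. A Cre-free heterozygote intercross will supply the animals, show whether homozygotes fall below 25%, and let me look for null defects in other organs.

If their protein and glands are normal, I can claim a requirement in the recombined lineage, which I'll map with a reporter. If they are partly affected, only the extra defect belongs to Cre. If they match the mutants, I'll report a constitutive hypomorph whose site of action is unknown.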